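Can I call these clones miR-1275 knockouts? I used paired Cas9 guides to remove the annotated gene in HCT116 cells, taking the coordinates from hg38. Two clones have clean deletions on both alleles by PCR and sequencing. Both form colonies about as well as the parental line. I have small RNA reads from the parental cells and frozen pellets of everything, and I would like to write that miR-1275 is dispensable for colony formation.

Mature miR-1275 is unusually short, and it matches the ribosomal DNA spacer promoter transcript as well as chromosome 6. Most ribosomal repeats are missing from hg38, and your edit leaves hundreds intact. The same ambiguity affects miR-4466.

Your pellets can settle the immediate question. Assay mature miR-1275 by RT-qPCR in both clones and the parent, including a synthetic RNA pool without the target as a blank. The normalised clone-to-parent ratio estimates the fraction surviving deletion. Background signal in the clones, with clear parental expression, supports your claim. Substantial signal means you have not tested dispensability.

Either outcome is plausible. The repeats are transcribed, but that does not show they supply the mature RNA, and there is limited evidence that the chromosome 6 deletion can suffice. Labs have reached different conclusions, so check your own line.

If signal persists, query a complete assembly with the mature sequence alone. Remap your raw reads, allowing multiple alignments and keeping ribosomal reads, then look for extensions that distinguish the candidates. Don't infer contributions from copy number, since many repeats are silent.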